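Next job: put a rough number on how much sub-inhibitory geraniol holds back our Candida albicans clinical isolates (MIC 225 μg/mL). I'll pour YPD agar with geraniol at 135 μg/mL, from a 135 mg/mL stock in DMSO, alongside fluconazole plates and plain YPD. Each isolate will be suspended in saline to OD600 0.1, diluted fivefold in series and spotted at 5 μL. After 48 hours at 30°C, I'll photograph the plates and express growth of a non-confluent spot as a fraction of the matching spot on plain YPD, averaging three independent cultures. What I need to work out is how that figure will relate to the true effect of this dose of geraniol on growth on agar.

A spot assay puts the same number of cells on each plate and compares how much growth they produce in a fixed time. At OD600 0.1, a 5 μL spot holds roughly ten thousand cells, and the fivefold series takes that down to a few dozen within four steps. Dense spots fill in and hide differences, whereas non-confluent spots still reflect both how many cells form colonies and how large those colonies become. Dividing by the matching spot on plain YPD accounts for each isolate's own vigour and inoculum.

The treated plates also contain DMSO, which the reference plates lack, so could I be crediting geraniol with a solvent effect? Going from 135 mg/mL to 135 μg/mL is a thousandfold dilution, leaving 0.1% DMSO. It generally takes concentrations of a few percent to slow C. albicans appreciably, so I am more than tenfold below that range. Any effect at 0.1% should be lost in the variation between cultures. Geraniol, at 60% of its MIC, is the ingredient present at a level that can plausibly hold growth back.

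The figure should therefore be a fair rough estimate of the true effect of this dose on agar, with no solvent correction needed. A ratio of 0.6, for example, would mean that geraniol reduced the growth accumulated by 48 hours by about 40%. Averaging three cultures should separate strong inhibition from weak, although differences of a few percentage points will be within the noise.

I'll mix the stock into agar cooled to about 50°C, use the plates fresh, and compare the same dilution in identically lit photographs after subtracting the agar background. For each isolate, I'll report the mean fraction and its spread.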